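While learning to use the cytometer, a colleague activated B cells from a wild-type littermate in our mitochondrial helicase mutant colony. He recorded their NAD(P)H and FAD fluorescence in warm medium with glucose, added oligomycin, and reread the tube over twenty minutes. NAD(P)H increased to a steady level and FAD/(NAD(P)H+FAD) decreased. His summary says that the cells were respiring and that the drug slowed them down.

A quick reading could get the direction wrong in cells with a longstanding mitochondrial DNA defect, which can keep near-resting NAD(P)H and show a high ratio despite poor respiration. Reports of that effect are inconsistent, so check it whenever you run the mutants themselves.

This mouse was wild type, though, and the comparison covers twenty minutes in a single tube. Blocking ATP synthase slows NADH oxidation, which raises NAD(P)H and lowers the ratio, just as he observed. The ordinary interpretation applies, and his summary can stand as written.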